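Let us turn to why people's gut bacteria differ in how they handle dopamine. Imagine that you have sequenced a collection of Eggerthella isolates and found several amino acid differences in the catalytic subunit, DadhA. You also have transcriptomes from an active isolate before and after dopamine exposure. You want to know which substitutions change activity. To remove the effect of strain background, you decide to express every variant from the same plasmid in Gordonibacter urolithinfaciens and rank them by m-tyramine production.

Your ranking will mean something only if the reference plasmid works, so design that first. Most of us would take the three subunits and their regulators, perhaps adding the chaperone. Every variant would then score zero, including the perfectly good ones.

Why? This enzyme depends on five accessory genes, dadhD through dadhH. You might guess the chaperone and the two membrane ferredoxins, but would you pick a helicase-domain gene or a hypothetical one? Both are essential in this host. Meanwhile the predicted membrane anchor, which you would certainly pick, can be left out.

So go back to those transcriptomes and take the entire stretch that responds to dopamine, together with its regulators. That gives you dadhA through dadhI, dadR and dadS. Establish by LC–MS/MS that this plasmid yields m-tyramine. Then change only dadhA, holding everything else constant, and assay each variant beside the reference and an empty vector.

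Do not let detectable protein stand in for that first test. Cells missing an accessory gene can make DadhA that does nothing, and you could wrongly blame your substitution.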